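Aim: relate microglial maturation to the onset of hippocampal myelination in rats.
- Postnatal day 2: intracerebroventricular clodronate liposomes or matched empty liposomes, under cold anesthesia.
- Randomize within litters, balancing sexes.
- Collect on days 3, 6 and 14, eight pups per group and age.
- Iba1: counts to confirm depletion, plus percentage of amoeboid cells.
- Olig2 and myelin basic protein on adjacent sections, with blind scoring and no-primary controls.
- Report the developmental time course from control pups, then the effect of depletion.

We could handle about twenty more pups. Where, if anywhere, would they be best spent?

The design uses 48 pups, and its controls have two jobs. Empty liposomes are a suitable comparison for clodronate because they match the anesthesia, injection and lipid load. They are also being used to represent normal development, yet these pups have been chilled, had a needle passed into the brain, and received particles that phagocytes engulf, right beside the hippocampus.

That matters especially for the percentage of amoeboid cells. Immature microglia are rounded, but so are microglia responding to injury or ingesting material, and Iba1 does not separate those causes. Any reaction would also vary with age at collection, since day 3 is one day after injection and day 14 is twelve days after. A fading response to the procedure could therefore look like maturation, or exaggerate it. Inflammation might shift oligodendrocyte development too. The disturbance may prove small, but no existing group could show that.

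Other uses for the animals offer less. Randomizing within litters and balancing sexes already protect the treatment comparison, while blind scoring and no-primary controls address observer bias and nonspecific secondary staining. Raising each group from eight to eleven would modestly improve precision without removing the ambiguity. A collection around day 10 is more tempting, since myelin may first appear between days 6 and 14, but it would add detail to a curve that still might not describe normal development. Saline injections would help separate lipid effects from surgical ones, which the aim does not require.

Spend eighteen pups on an unanesthetized, uninjected group, three males and three females at each of the three ages, randomized within the same litters and stained alongside the rest. Report the developmental time course from these animals, and keep clodronate versus empty liposomes as the test of depletion. If the two control groups track closely, that supports extending the depletion result to normal development. If they diverge, report it as an effect of depletion in an injected brain.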